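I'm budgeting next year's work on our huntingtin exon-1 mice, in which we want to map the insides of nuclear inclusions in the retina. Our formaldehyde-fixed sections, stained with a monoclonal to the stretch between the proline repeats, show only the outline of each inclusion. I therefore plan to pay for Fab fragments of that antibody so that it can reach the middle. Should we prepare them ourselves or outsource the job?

Hold off on both, because antibody size may be irrelevant. Intact antibodies to the neighboring pure proline repeats can fill inclusions that clones like yours merely outline.

Obtain a few, raised in a different species from yours, and pair each with your current antibody on unretrieved sections, including nontransgenic retina. Compare the two signals across individual inclusions. If one fills your outlines, whole IgG gets in and your epitope is probably unavailable inside, so a Fab may gain you nothing. Budget for that antibody pair instead. If none does, penetration remains one possible explanation.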